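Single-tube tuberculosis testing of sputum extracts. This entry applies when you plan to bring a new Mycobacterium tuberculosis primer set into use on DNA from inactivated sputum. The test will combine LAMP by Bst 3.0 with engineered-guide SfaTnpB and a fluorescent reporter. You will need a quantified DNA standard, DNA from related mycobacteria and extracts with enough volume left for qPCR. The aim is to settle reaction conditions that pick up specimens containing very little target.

1. Allow 1.0–1.5 μl primer mix per 35 μl, in place of the familiar 2.5 μl per 25 μl. Primers and polymerase acting together inhibit SfaTnpB, but cutting primers far below this range also lowers the signal.

2. Combine 1.2 μl primer mix, 1 μl Bst 3.0, 3.5 μl dNTPs, 2.5 μl amplification buffer, 1.5 μl MgSO4 and 2.5 μl 10× FastDigest Buffer. Bring to 35 μl, including sample, with 250 nM SfaTnpB, 750 nM guide and 250 nM reporter. This formulation serves several targets, so new primers start here.

3. Incubate for 40 minutes at 48 °C and finish with 5 minutes at 80 °C. Detection peaks at 46–48 °C. A full-strength mix at 54–65 °C amplifies without reporting, despite the isolated nuclease working to about 55 °C. Why is the signal lost from 60 °C up? The best bet is that much of the loss comes from heat weakening an enzyme that is already inhibited. And why near 54 °C? Suppression by abundant amplicon is one guess, with instability of the guide-bound enzyme just as possible.

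4. If you scan temperatures, include 44 °C. The traditional 50–65 °C series is centred some 10 °C too high. Could your optimum lie below 46 °C? We would guess not, but a few extra tubes will tell you.

5. Compare conditions by reporter output and the lowest template dilution detected, with no-template controls in each run. Expect a few copies per microlitre. Gels can steer you wrongly, as bright, cool reactions may show no ladder. Where is their product? Most likely only a trace is needed, although the nuclease may also digest it.

6. Test the related mycobacteria to establish specificity, and compare sputum extracts with qPCR to establish performance on real material. When both checks pass, enter the primer set into use at 48 °C in the reduced mix.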